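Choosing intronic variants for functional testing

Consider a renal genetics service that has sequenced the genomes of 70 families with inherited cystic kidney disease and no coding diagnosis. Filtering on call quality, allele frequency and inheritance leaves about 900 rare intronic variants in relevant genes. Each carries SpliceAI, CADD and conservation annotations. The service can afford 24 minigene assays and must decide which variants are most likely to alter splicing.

The usual approach is to sort by SpliceAI and test from the top. This loses many variants that damage the branchpoint, the nucleotide at which the intron forms its lariat. They can score modestly or even zero, so a lower cutoff cannot recover them all. CADD and conservation are unreliable substitutes, because working branchpoints may be poorly conserved. A second selection is needed, with no SpliceAI requirement.

First, annotate all 900 variants with BPHunter, or intersect them with branchpoints mapped 3–100 nucleotides upstream of acceptors. Use experimental and predicted maps together. Lacking a map, search for the consensus 15–40 nucleotides upstream, although this fallback is unvalidated.

Second, retain substitutions and deletions touching the branchpoint or the two bases upstream on the transcribed strand, checking each deletion's full span. In BPHunter, require at least 3 out of 10.

Third, rank whole-motif deletions and changes at the branchpoint or its −2 position highest. Favor an intron's sole branchpoint, then the two nearest the acceptor in introns with at most three. Prefer full or relaxed consensus matches, several supporting sources and little population variation. Demote pyrimidine swaps at −2 slightly, and count conservation only as a bonus.

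Fourth, separately flag every new acceptor dinucleotide between the branchpoint and natural acceptor, however weak. Overlap alone misses these.

Finally, reserve some of the 24 assays for each class, according to segregation and phenotype fit. Never re-sort the merged list by SpliceAI. Confirm that the pipeline recovers published variants of both classes, and design constructs to reveal exon skipping and partial or complete intron retention.

Expect many negatives, and remember that missplicing alone does not prove pathogenicity. BPHunter's sensitivity is probably overstated, and the gain over permissive cutoffs or newer predictors is unmeasured. This selection handles insertions poorly and omits distal and newly created branchpoints. General predictors remain necessary for pseudoexons and other defects.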